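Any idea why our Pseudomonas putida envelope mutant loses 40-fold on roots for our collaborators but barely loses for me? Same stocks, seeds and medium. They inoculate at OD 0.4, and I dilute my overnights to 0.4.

My best bet is growth phase. If they grow cultures to OD 0.4, they're inoculating exponential cells, while your diluted overnights are still in stationary phase. Stationary cells have tougher envelopes and greater stress resistance, which could protect the mutant during transfer and its first hours on the root. By the time it resumes dividing, the worst stress may have passed.

Confirm that's what they do, then run both preparations side by side. Dilute part of each overnight straight to 0.4, and use another part diluted 1:100 and regrown to 0.4, usually around three hours at 30°C in LB, though the mutant may lag. Treat wild type identically. Check both preparations under the microscope, since some envelope mutants are misshapen only while growing. Plate the inocula, then sample roots after a few hours and at your usual endpoint. Normalise to input CFU, because envelope mutants can give different viable counts at the same OD. If the large defect appears only with exponential cells, you've found it, and should report each result with its inoculum phase.

If not, compare washing and resuspension, since water or vigorous handling can kill a fragile mutant before it reaches the plant. Counts before and after washing will show that. Next, compare root recovery and plating, as sonication, bead beating or selective agar can penalise the mutant too. If those match, swap complete protocols and have them try your overnight method.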